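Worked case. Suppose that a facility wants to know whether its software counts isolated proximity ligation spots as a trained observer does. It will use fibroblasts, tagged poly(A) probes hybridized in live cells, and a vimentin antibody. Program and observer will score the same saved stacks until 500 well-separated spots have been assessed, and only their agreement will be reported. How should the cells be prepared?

Fading between the two counts is no concern, because both are made from the same files. A subtler issue is that preparation can limit how many molecular encounters become visible, even when both partners stain well. With mRNA and vimentin, 1% paraformaldehyde produces less ligation signal than methanol followed by acetone, perhaps through crosslinking. Anyone estimating contact frequency would get too low a value.

That may well happen on these slides. However, a contact that produces no spot is missing for program and observer alike, and their agreement concerns only what is in the image. A lower yield just means scoring more fields.

The customary fixation will therefore do. Let the cells recover for 15 minutes after probe delivery, fix for 10 minutes in 1% paraformaldehyde in PBS, and permeabilize for 5 minutes in 0.2% Triton X-100. Then run the ligation assay and score the 500 spots.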